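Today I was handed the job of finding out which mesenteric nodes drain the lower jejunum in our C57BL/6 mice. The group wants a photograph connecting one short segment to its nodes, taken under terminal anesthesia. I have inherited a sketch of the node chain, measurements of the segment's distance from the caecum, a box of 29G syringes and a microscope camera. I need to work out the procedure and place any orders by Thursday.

My reflex would be 2% Evans blue or Chicago blue, but both spread along the bowel and node chain as they drain, so I would overestimate this segment's territory. India ink or graphite sounds like the cure, yet those just sit in the wall without visible drainage. I could spend days correcting perfectly good injections.

The order therefore has to say black Chinese calligraphy ink, AMI, no substitutions. That ink keeps to the site and gets to the node in seconds. The reason is untested, and the evidence is only qualitative, with one brand of each ink. I'll check my bottle undiluted in the ileum, wanting a tight spot and a darkened vessel and node inside a minute.

For the jejunum, I'll have the nodes visible and the camera running first. Then I'll slide the needle in flat, bevel up, raise a subserosal pocket with 10 µl, follow the vessel and photograph at sixty seconds. I expect nodes three and four, counting from the proximal end. If good pockets give me nothing, I'll change the ink first.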